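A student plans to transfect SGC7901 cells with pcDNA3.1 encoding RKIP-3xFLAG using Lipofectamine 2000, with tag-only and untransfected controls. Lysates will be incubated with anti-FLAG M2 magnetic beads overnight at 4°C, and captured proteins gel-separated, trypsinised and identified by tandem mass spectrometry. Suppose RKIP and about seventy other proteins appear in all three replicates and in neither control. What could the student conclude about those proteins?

The first consideration is whether the tag changes the amount of bait enough to matter. A 3xFLAG tag adds about 3 kDa to a soluble protein of roughly 21 kDa, and it could shift production or turnover somewhat. As a rough estimate, ten million cells averaging a million copies each would supply about 17 pmol, or 0.4 micrograms. A partner recovered at 1% of that level would give about 170 fmol, compared with detection limits of roughly a few to tens of femtomoles. A severalfold change would therefore alter how many weak partners are seen. A catastrophic loss would empty the list, but the recovery of RKIP and seventy proteins in every replicate argues against that.

Background binding is the next consideration. A few tens of microlitres of beads hold roughly micrograms of tagged protein, while the lysate supplies milligrams of other proteins, so even 0.01% carryover is readily detectable. However, both controls expose the same beads and antibody to essentially the same proteins, and the tag-only control also covers transfection. A protein near the detection limit might miss the controls by chance, but this is unlikely to explain much of a list that is consistently present with bait and absent without it.

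Timing sets a limit on the interpretation. Weak complexes can dissociate within seconds to minutes of washing, whereas an overnight incubation allows hours for overexpressed RKIP to meet proteins from other compartments. Some transient partners will be lost, and some associations may form after lysis.

The student can reasonably conclude that these proteins specifically and reproducibly co-purify with tagged RKIP from SGC7901 lysates, making them sound candidate partners. They may bind directly or through larger complexes. Endogenous co-immunoprecipitation would test association at native levels, and purified proteins would be needed to establish direct binding.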